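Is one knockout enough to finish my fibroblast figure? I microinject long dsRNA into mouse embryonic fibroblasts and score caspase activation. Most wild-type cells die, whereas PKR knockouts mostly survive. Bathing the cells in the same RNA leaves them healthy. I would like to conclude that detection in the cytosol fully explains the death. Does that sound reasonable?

Your knockout shows that PKR matters, but it may have a partner. In HeLa, endosomal TRIF signalling barely kills until PKR halts translation and depletes cFLIP, the brake on caspase 8. Even injected RNA needs both pathways for full, rapid killing, so your bath control cannot exclude endosomes.

Fibroblasts may differ. Inject TRIF and PKR/TRIF knockouts too, filming from 3 to 24 hours, and try six hours of 20 µM chloroquine beforehand. Then combine external RNA with RNA-independent PKR activation. Extra killing that disappears without TRIF supports cooperation.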